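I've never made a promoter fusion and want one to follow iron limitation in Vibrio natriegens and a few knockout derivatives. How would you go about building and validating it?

I'd put a native Fur-repressed promoter in front of superfolder GFP on a low-copy plasmid, which is easy to move into each knockout.

- Choose a siderophore biosynthesis or TonB-dependent receptor gene that starts its operon and has a predicted Fur box. Take about 300 bp upstream, omitting the native ribosome binding site. Build two or three from different operons, since iron shortage should raise them together, while a lone rise suggests another regulator.
- Use Gibson assembly to place it in a p15A chloramphenicol vector, with an upstream terminator and a standard ribosome binding site. Make promoterless and constitutive versions alongside.
- Clone in E. coli, sequence, then electroporate or conjugate. Recover in LB with v2 salts and start with about 2 to 5 µg/mL chloramphenicol, checking that it stops untransformed cells. Keep three clones per strain.

Validate in wild type first, ideally in defined medium with about 2% NaCl, since LB fluoresces.

- Dilute overnights 1:500 into 0, 50, 100, 200 and 300 µM 2,2'-dipyridyl, and read OD and GFP (485/515 nm) every 5 to 10 minutes with vigorous shaking. Pick the dose giving clear induction with only modest slowing.
- Add iron back, at about 100 µM fresh ferrous sulfate, to confirm that induction disappears.
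- Confirm Fur dependence with a fur mutant or altered Fur box, and check the native transcript once by RT-qPCR.

Compare knockouts at matched exponential OD in three biological replicates, subtracting medium and promoterless backgrounds before interpreting fluorescence per OD. Run the constitutive control in every strain, because slower growth alone lets GFP accumulate. In V. cholerae, losing RND efflux raises the Fur target hutA through the Cpx envelope stress response, which added iron also turns off. V. natriegens may differ, but if an efflux knockout raises just one reporter, check whether deleting cpxR removes the rise.

If copy number varies between strains, integrate a single copy at a neutral chromosomal site. If the signal is weak or you need faster kinetics, use luxCDABE, although it also responds to metabolic state. Without a fluorescence reader, lacZ works well once you've checked background activity.

Freeze glycerol stocks promptly and keep working plates at room temperature, because V. natriegens survives poorly in the fridge.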